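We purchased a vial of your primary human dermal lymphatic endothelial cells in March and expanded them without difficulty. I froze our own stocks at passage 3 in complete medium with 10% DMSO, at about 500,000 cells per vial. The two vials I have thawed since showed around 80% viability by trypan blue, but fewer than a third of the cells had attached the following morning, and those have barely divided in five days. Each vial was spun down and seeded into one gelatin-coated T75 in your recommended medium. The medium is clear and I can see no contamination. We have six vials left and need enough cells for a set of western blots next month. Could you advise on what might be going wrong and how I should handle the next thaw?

The most likely problem is seeding too sparsely after a stressful thaw. At 80% viability, one vial gives about 5,300 live cells per square centimetre in a T75, which is reasonable if most attach. With under a third attaching, you have fewer than 1,800, and these cells often stall at that density. The poor attachment itself could come from centrifuging fragile cells, inadequate coating, or damage during freezing or storage, which trypan blue underestimates.

For the next thaw, please use one T25, coated with fibronectin at about 10 micrograms per mL for an hour at 37°C. Equilibrate freshly supplemented medium in the incubator. Thaw the vial at 37°C until only a sliver of ice remains, then gradually dilute the contents, assuming 1 mL, with 9 mL of medium and seed without spinning. Replace with 5 mL of fresh medium once the cells have attached, after about four to six hours, to remove the DMSO. Feed every two days and split 1:2 or 1:3 at 80 to 90% confluence.

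Check attachment the next morning. If well over half have spread, the stocks are usable, and two to three weeks should give you several T75s. Aim to run your blots by passage 6 or 7. One confluent well of a six-well plate, lysed in about 100 microlitres, usually supplies a few lanes. You can also pool the survivors from your current flasks into one coated T25, as crowding may restart them.

If attachment is still poor, the frozen stocks are probably damaged. Check whether they were cooled at about 1°C per minute and moved promptly to liquid nitrogen, since prolonged storage at minus 80°C reduces recovery. In that case, pool two vials into a T25 and send us your lot number and freezing details straight away, so we can discuss a fresh vial in time for your experiments.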